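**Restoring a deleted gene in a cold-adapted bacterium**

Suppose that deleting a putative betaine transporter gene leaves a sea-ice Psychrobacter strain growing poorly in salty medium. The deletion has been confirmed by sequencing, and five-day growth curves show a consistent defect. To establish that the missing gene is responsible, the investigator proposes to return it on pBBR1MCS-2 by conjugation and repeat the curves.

Begin by testing an empty shuttle vector with a native Psychrobacter replicon in the mutant itself, unless a vector is already known to replicate there. A broad host range does not guarantee maintenance, and where pBBR1MCS-2 cannot replicate, even efficient conjugation yields no true transconjugants.

A suitable shuttle, such as pPS-BR, also carries an E. coli origin, a marker and an origin of transfer. One can be built by adding a native replication gene, with its promoter and origin, to a mobilizable backbone. Avoid close relatives of resident plasmids.

The evidence against plain pBBR1MCS-2 is preliminary and varies by laboratory, and the vector permits complementation in at least one strain. Test it in parallel, comparing transconjugants per recipient. Success confined to the shuttle implicates replication. If both fail, verify transfer with a permissive host before examining selection, restriction and other replicons.

Finally, recover intact plasmid from purified transconjugants and determine the proportion of colonies still resistant after five unselected days. Clone the transporter gene once the backbone has passed.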